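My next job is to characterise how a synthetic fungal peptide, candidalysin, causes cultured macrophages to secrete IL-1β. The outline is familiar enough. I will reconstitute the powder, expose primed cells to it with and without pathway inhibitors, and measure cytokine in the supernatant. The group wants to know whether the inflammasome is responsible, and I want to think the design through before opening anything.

Putting the dry peptide straight into neat DMSO matters most. I need 302 µL per mg for 1 mM. The customary water stock contains microparticles, has roughly a tenth of the cytotoxicity, and changes which pathway appears responsible. For LPS-primed THP-1 cells, inhibiting NLRP3, caspase-1 or potassium efflux lowers IL-1β at 10 µM from water, but does not at 1 µM from DMSO. Which better resembles the secreted toxin remains unsettled.

I'll aim for about 1 µM over three hours in serum-free medium, holding DMSO at 1% in treatments and controls and recording LDH as well.

Not every lab sees this pattern, so our own peptide and cells need testing. That means comparing water and DMSO preparations with vehicle under the microscope, at 10 µM and 200×. It also means running both at 0.1, 1 and 10 µM, with or without 2 µM MCC950 added an hour earlier, plus nigericin to verify inhibition.

The particle-free preparation will decide whether I assign the dissolved peptide's effect to NLRP3.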